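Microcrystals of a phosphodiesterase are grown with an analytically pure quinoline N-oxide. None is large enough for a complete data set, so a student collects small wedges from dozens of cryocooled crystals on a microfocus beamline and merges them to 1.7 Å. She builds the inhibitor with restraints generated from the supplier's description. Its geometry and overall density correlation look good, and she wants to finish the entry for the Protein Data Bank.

**1. Has she established which molecule is bound?**

No. Purity establishes what entered the drop, and every wedge came from an irradiated crystal. The oxygen can migrate from nitrogen to carbon, most plausibly forming the 2-quinolone. Just one non-hydrogen atom shifts, by about 2.6 Å, so correlation can stay high while restraints enforce good geometry. Evidence for this in crystals is thin, with no known frequency and radiation only inferred as the cause.

**2. How should she determine the connectivity?**

The decisive step is to let the density place the oxygen. She should delete the ligand and site waters and compute a simulated-annealing omit map. After orienting the fused rings by shape and substituents and ruling out a flip, she should identify the atom bearing the oxygen density.

In the refined N-oxide's difference map, negative density on oxygen plus positive density 1.2–1.4 Å from a neighboring carbon points to migration. Negative density alone points to loss.

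If migration is plausible, she should run identical refinements with separate restraints, expecting about 1.30 Å for N–O and 1.24 Å for the lactam C=O. She should compare local difference peaks, oxygen B-factors against the ring, and hydrogen-bond partners, remembering that the quinolone nitrogen is a donor. R-free is too insensitive. A mixture requires density at both sites.

**3. How can she investigate the cause, and what should she submit?**

She can merge early and late frames separately across crystals, if completeness permits. Growth of the new site with dose implicates X-rays. Unchanged maps are inconclusive, because conversion might be rapid or precede exposure. Chromatography of unexposed crystals can help, whereas intact mass cannot distinguish isomers.

She should submit the supported species under its own chemical definition, report both added and modeled compounds, and avoid explaining potency through a migrated oxygen's contacts. Oxygen on nitrogen means keeping the N-oxide. An undecidable map means modeling the supplied compound with the uncertainty stated.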